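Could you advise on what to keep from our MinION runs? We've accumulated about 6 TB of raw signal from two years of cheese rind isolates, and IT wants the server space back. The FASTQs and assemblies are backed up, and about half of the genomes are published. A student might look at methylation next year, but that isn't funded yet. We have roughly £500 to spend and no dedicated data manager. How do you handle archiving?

I'd keep the raw signal and move it off the server. Calling methylation needs it, ordinary FASTQs don't retain that information, and your budget covers the storage.

Buy two external hard drives of 8 to 10 TB, roughly £150 to £220 each, and put a complete copy on both, kept in different buildings. Ask IT first about institutional cold storage, which is better if it's cheap because someone else maintains it. Cloud archive tiers also work, but bring recurring bills and retrieval charges.

Keep one folder per run, with its report, barcode-to-isolate sheet, flow cell type, kit and basecaller version. The chemistry matters because older R9.4.1 data need older software. Converting FAST5 to POD5 usually saves space, but check read counts before discarding originals. Verify both copies by checksum and basecall a restored sample before IT deletes anything, then name someone to recheck the drives annually.

If you need to trim, drop failed runs, intermediate files and any PCR-amplified libraries, which have lost their methylation. Prioritise unpublished isolates and those you can't regrow. Deposit any outstanding reads and assemblies from published genomes in ENA, which is free, and ask about including their signal too.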